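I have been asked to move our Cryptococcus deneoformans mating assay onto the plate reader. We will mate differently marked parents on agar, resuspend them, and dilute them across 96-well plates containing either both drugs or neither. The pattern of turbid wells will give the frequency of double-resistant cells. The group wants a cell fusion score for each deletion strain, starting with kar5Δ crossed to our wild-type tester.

What turns a well cloudy? Cells must fuse and their product must grow, so I would be measuring fusion multiplied by outgrowth. A dikaryon holds both markers, but that doesn't guarantee growth. Nuclei often merge early in this species, and losing KAR5 from just one parent can lower recovery three- to fourfold with fusion intact, although liquid culture may differ. I'll make one parent fluorescent and score transfer in about 100 joined pairs at 24 hours, alongside wild type. If transfer is normal and recovery is low, I'll report probable loss after fusion.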